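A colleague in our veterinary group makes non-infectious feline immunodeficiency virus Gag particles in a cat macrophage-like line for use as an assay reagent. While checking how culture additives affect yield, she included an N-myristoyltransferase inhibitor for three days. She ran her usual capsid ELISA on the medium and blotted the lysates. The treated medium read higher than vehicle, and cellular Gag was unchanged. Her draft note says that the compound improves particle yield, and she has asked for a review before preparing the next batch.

The yield claim is not yet supported, because neither assay measured particles. A capsid ELISA on medium adds soluble and particle-associated antigen together. Gag needs its myristate to assemble at membranes, but unassembled Gag can apparently still leave cells. With HIV-1 Gag in macrophage-like cells, this can roughly triple supernatant antigen while particles become undetectable. Her best-reading flask could hold the fewest particles.

The essential addition is a separate measurement of pelleted Gag, which she should obtain as follows.

1. Confirm that the dose lowers incorporation of a clickable myristate analog and leaves viability intact. The window can be narrow, and dying cells spill Gag.
2. Clear treated and vehicle media at 3,000 g for 10 minutes, and reserve some of each for an ELISA labeled as total supernatant capsid.
3. Pellet the rest through 20% sucrose at about 120,000 g for one hour at 4°C.
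4. Blot the same proportion of every pellet for Gag, alongside the lysates.
5. Divide treated by matched vehicle for total, pelleted and cellular Gag.

Only a rise in pelleted Gag would support better yield. If the pellet falls while the total rises and cellular Gag stays level, she has probably blocked assembly and collected soluble protein.

A blank pellet lane needs checking. Spiking treated medium with vehicle medium before the spin should bring the band back. Pretreating vehicle medium with 1% NP-40 tests whether pelleting depends on membranes, and a proteasome inhibitor tests whether degradation accounts for the loss. Imaging should show fewer Gag clusters colocalizing with CD81, if that marker works in her cells.

Evidence for the antigen rise comes from a single engineered HIV-1 Gag line, and the exit route is unknown. She should assay the layer above the cushion to see whether her own extra antigen is soluble. The next batch should wait for the pellet result.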